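An enzymologist who captures an enzyme's closed form with excess ligand naturally assumes that the observed rate is the rate of closing. But a mutation can slow the chemistry that completes the capture. The traces still fit beautifully, and closing is blamed for a delay that comes afterwards.

Likewise, walking is taken to show how much tissue survives a spinal injury. Yet mice lacking alpha-synuclein can keep more nerve fibres and walk worse, probably because the surviving circuits receive too little dopamine. In both cases, the intervention reaches the means of measurement.

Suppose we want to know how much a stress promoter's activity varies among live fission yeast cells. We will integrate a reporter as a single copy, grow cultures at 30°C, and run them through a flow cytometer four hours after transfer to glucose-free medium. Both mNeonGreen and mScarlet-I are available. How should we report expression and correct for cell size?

Fluorescence, like capture or walking, is an extra step that the treatment could impair, making the process behind it look weak. In budding yeast, glucose withdrawal strongly acidifies some cells, which probably explains why mNeonGreen dims while mScarlet-I stays bright, despite similar quoted pKa values. Their ratio can therefore divide a uniformly expressing culture in two. In fission yeast, this is a suspicion to test.

Put mScarlet-I behind the promoter, exclude doublets, and divide each cell's red fluorescence height by its forward-scatter height. Verify the reporter with a known stimulus. Then starve constitutive controls for both colours, and measure pH with pHluorin2 in a strain without mNeonGreen. Split green and pH distributions would support the suspicion. Adopt red over scatter provided that constitutive red tracks scatter and their ratio keeps one peak.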